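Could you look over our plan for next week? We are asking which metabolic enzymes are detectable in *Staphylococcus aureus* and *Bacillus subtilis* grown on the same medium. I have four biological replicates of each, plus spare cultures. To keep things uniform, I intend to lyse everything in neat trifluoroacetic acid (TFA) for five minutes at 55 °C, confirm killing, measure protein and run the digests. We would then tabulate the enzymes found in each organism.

A quick table could show *S. aureus* lacking enzymes that your preparation simply missed. TFA serves *Bacillus* well, but in *S. aureus* it may deliver around threefold fewer peptides than bead-beating. Your killing and protein checks could both pass regardless.

Begin with a spare *S. aureus* culture, divided into six aliquots of 2 OD units. Process three as you proposed. Put the other three in 500 µL each of buffered 8 M urea, unheated, and beat with 0.1 mm silica beads at 6.5 m/s for three 45-second rounds, 90 seconds apart. Clear them at 10,000 × g for 5 minutes and check inactivation separately.

Give all six the same SP3 cleanup, digestion, peptide load and acquisition. Search without match-between-runs, since it can disguise missing peptides. Judge fully cleaved peptide counts, precision and proteins with at least two peptides per protein-coding gene.

Little is known about how the gap varies between strains, which is why this pilot matters. Unless TFA reaches similar depth, bead-beat both species to keep your preparation uniform.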